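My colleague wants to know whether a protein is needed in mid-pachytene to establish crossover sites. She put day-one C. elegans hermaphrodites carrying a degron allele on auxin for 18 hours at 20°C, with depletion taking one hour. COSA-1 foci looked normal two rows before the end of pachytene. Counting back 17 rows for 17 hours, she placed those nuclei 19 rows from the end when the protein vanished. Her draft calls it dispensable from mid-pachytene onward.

The draft's claim should wait, because these nuclei probably passed through mid-pachytene with the protein present. An hour per row suits early prophase, but movement slows to about 0.79 rows per hour between 20 and 12 rows from the end, and to 0.57 thereafter. Seventeen hours therefore covers 17 × 0.57, or about 10 rows. Depletion took hold near row 12, just as late pachytene began.

To reach row 19, she should divide each segment by its own rate and add the lag: 7 ÷ 0.79 + 10 ÷ 0.57 + 1 comes to about 27 hours. She should also stage matched gonads at onset and dissection, since pachytene grows considerably in that time.

These rates are rough values from one background without auxin. Ideally she would photoconvert three rows of Dendra2-tagged histone in each region, recover the worms on auxin for 10 hours, and divide the distance moved by that time. Failing that, exposures of 24, 27 and 30 hours would bracket the estimate. Normal foci across those would support her conclusion.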